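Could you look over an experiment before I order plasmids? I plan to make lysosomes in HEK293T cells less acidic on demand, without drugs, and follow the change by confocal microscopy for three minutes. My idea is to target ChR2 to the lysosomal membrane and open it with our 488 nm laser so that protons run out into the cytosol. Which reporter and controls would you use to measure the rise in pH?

Change the opsin first. Although ChR2 conducts protons, activating it on HEK293T lysosomes with a working V-ATPase lowers their pH within about one to three minutes. Your design would make them more acidic. The lysosome-targeted chloride pump NpHR3.0 gives the rise you want without inhibitors, though its mechanism is unsettled.

1. Coexpress mCherry-tagged lysosomal NpHR3.0 with lysosomal pHluorin.
2. Prepare control cells with the same reporter and the lysosome-targeted tag alone.
3. Record a baseline, then stimulate at 594 nm for three minutes while imaging pHluorin at 488 nm.
4. Give the controls identical illumination, so that you can separate the opsin's effect from that of the light.

Expect pHluorin to brighten progressively over one to three minutes in the pump-expressing cells, which means that pH is rising. Confirm this against the controls before adding other measurements.

Keep ChR2 for experiments that call for extra acidification, and read those with pHrodo Red dextran, since exciting pHluorin would also open the channel. For this project, order NpHR3.0 and its tag-only partner.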